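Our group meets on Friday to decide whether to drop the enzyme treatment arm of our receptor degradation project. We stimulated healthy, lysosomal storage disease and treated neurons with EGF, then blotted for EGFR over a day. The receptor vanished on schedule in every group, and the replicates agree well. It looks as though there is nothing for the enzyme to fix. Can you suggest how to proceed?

Keep the treatment arm until you have tested a second uptake route. Diseased neurons can degrade EGFR yet retain the lipid-raft receptor CAR, a defect that enzyme can reverse. Stimulate CAR with recombinant canine adenovirus type 2 fiber knob, alongside separate EGF wells, in all three groups. Stay with neurons, because progenitors can hide the problem. For each receptor, compare the percentage of baseline signal remaining, normalized to actin, once controls show clear loss. This pattern may not extend to every storage disease, but EGFR alone cannot exclude it in yours.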